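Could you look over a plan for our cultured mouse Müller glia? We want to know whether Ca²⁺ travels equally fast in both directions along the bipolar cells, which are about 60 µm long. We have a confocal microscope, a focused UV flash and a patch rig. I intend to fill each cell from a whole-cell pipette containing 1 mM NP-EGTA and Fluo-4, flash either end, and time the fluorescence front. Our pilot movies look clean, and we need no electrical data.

Leave the pipette out of this experiment. NP-EGTA is a Ca²⁺ chelator, and an attached pipette keeps supplying it while washing out native buffers. This probably creates a sink that weakens approaching signals. Spread can slow severalfold, and a symmetric cell can appear to have a preferred direction. Those errors outweigh the benefit of known concentrations.

Load intact cells with membrane-permeant esters as follows.

1. Make 4 mM stocks of NP-EGTA AM and Fluo-4 AM in DMSO.
2. Immediately before loading, dilute each to 20 µM in DMEM with 250 µM sulfinpyrazone to limit dye extrusion.
3. Incubate for 40 minutes at 37°C, rinse three times in L-15, and image straight away at room temperature. Your confocal will reduce background from loaded neighbors.
4. Record a baseline, then flash one end of an unpatched cell with a UV spot about 5 µm wide. Begin near 5 ms and lengthen only until the far end responds measurably. Collect recordings for both directions.
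5. Calculate (F − F₀)/F₀ for every pixel, with F₀ as its preflash mean, and plot this against axial position and time. Estimate speed as the slope of distance against half-rise time.

You will not know the intracellular concentrations, so compare directions within a loading batch and at similar response amplitudes. Weaken the flash if bigger responses have longer plateaus, since that suggests dye saturation. Also watch the spatial peak. Passive diffusion should leave it at the flash site, while a delayed peak elsewhere suggests release from stores.

These conditions come from young rodent hair cell explants, so your glia may need adjustments, and esters still add some buffering. The sink explanation is inferred from limited evidence. If your pilot movies show a directional difference, check that it persists in intact cells before attributing it to the glia.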